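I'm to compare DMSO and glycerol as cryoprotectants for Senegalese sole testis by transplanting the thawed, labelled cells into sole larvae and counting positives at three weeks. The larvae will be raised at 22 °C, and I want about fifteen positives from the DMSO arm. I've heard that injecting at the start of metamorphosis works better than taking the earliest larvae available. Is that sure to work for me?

It is the best-supported timing for my conditions, though the size of the gain is less certain, since differences between cell preparations might explain part of it. I can plan on roughly a quarter of the DMSO larvae carrying label, over twice the rate from day 6, 16 or 20. Going early would leave me few positives to compare, and using different ages would mix up timing with cryoprotectant. I'll inject about 75 siblings per arm, all together as metamorphosis starts, around day 10 and 5.2 mm.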